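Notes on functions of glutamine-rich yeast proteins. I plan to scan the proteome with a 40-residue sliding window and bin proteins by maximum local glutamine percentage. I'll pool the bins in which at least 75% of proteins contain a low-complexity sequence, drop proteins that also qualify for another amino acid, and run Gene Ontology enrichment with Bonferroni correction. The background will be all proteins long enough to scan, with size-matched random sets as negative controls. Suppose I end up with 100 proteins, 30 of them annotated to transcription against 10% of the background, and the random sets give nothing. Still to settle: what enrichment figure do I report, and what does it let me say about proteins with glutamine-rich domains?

Following the proteins through, the scan first loses those shorter than 40 residues, but they leave your background too. Each remaining protein is then reduced to its best window, so the window length could affect who qualifies. A 12-glutamine tract scores at least 30% at 40 residues but could score only 12% at 100. That moves borderline proteins, while strongly enriched ones stay. To erase your signal, another window would have to lose about 20 of the 30 transcription proteins and replace them with unrelated ones, which is unlikely for nearby window sizes.

Longer proteins also get more chances at a high score, and transcription proteins tend to be long. However, length alone would have to raise the annotation rate from 10% to 30%, which is implausible. If your random sets match protein length as well as number, they already show that it doesn't.

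Pooling then admits some proteins without a formal low-complexity sequence, which would more likely dilute the signal than create it. The exclusion step leaves behind mixed cases, such as proteins also rich in asparagine, so your result describes the glutamine-only class. At the final count, you have 30 where 10 were expected.

Report threefold enrichment, 30 of 100 against 10%, with your corrected p-value. The raw value is roughly 10⁻⁸ to 10⁻⁷, which comfortably survives correction for a few thousand terms. You can say that proteins with glutamine-rich domains, as defined by your 40-residue scan and exclusions, are preferentially associated with transcription. This doesn't show that the domain performs that function, and 70% lack the annotation.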